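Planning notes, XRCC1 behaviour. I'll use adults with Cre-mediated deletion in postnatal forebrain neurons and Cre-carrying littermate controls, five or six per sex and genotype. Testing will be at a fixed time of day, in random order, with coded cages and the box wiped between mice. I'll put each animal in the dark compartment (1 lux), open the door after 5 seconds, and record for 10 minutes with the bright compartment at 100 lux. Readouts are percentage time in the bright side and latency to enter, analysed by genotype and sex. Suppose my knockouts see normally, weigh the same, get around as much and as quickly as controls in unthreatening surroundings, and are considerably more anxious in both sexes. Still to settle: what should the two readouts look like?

Both readouts physically record where a mouse goes and when, reflecting its urge to explore set against its reluctance to enter a bright, unfamiliar space. Since I start each animal in the dark, greater reluctance should delay entry and shorten visits.

Could altered movement give the same signal? A sluggish mouse would emerge late without being anxious, while a hyperactive one might cross often enough to hide anxiety. Either would need a substantial baseline difference, and my knockouts move as much and as quickly as controls in unthreatening surroundings. Any freezing or reduced crossing specific to this box would therefore be part of the anxiety response. Normal vision means they can detect the contrast, and both groups carry Cre.

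I also wonder whether 100 lux is aversive enough. It is fairly mild, but to hide the difference it would have to leave even anxious mice indifferent. Against a 1 lux refuge, that seems unlikely, and moderate lighting helps keep controls exploring, leaving room for the knockouts to score lower.

If there were no extra anxiety, I would expect these otherwise comparable groups to overlap on both measures, with each favouring the dark.

Given considerably greater anxiety, I expect knockouts of both sexes to spend a lower percentage of time in the bright side and take longer to enter it. That should appear as a main effect of genotype, with no particular reason for an interaction with sex. Latency will probably be noisier, and I'll retain any mouse that never enters as censored at 600 seconds, with zero bright time.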